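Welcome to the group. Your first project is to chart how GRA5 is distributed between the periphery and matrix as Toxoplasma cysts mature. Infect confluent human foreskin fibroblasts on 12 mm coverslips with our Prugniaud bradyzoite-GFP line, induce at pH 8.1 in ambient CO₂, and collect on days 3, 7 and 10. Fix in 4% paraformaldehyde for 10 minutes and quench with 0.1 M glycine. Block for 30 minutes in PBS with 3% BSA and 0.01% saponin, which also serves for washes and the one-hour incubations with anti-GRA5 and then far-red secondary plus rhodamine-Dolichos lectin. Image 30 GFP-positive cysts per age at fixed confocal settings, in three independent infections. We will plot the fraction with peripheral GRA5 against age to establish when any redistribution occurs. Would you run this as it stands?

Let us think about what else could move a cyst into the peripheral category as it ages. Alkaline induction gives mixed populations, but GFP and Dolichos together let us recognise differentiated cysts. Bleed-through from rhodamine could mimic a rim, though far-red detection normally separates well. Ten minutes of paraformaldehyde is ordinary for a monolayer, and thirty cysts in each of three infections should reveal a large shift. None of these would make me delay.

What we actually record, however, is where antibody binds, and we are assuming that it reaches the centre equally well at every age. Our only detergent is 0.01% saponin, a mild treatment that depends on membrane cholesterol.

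Suppose, then, that we obtained a clean curve, with rims at day 3 and matrix puncta at day 10. We could read it as GRA5 moving, or as older membranes responding differently to saponin. Fixed settings and repeat infections would give the same result either way. To separate those readings we must vary the detergent exposure within one age, since a real distribution cannot depend on what we do after fixation.

Argument takes us that far, but only experimental findings can suggest which exposure to trust. Saponin left in every buffer, even at 0.01%, often strips the GRA5 rim from mature cysts, whereas a short pulse preserves it. The pulse in turn opens young cysts poorly, so their walls can lack Dolichos staining. These observations come from a narrow range of cultures, so we should confirm them in ours.

I would not run it as it stands. Let us give 0.01% saponin for just 10 minutes at each age, then use detergent-free buffers throughout, and score rims on cysts chosen by GFP. Alongside, we keep continuously treated coverslips for access to the young wall and the matrix. A rim missing only from those would point to extraction, and we would claim departure from the periphery only if pulsed cysts lost it too.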